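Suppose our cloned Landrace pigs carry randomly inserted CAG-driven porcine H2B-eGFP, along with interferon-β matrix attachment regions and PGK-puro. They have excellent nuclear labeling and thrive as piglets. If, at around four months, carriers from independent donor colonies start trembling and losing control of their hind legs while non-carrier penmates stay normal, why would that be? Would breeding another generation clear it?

That matches a known disease caused by this construct. Lameness, tremor and ataxia can appear at three to five months and become severe enough for euthanasia. It is inherited and is not due to cloning or a particular insertion site, so another generation won't clear it.

The mechanism is less certain. Limited histology suggests axonal degeneration in the brain and spinal cord. Surplus H2B-eGFP might injure neurons, but the attachment regions or selection cassette could be responsible instead.

Pause breeding and involve your veterinarian now. Have carriers and penmates scored for gait and tremor, blind to genotype, until about 12 months, and examine brain, spinal cord and muscle from any euthanized animals.

The working replacement is IRES-H2B-eGFP knocked into the 3′ untranslated region of one ACTB allele, without CAG or those extras. It gives fertile pigs with no such disease through at least two years. Cultured cells are about half as bright and still suit live chromosome imaging. Remake the line that way, and let founders reach healthy adulthood before you multiply it.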